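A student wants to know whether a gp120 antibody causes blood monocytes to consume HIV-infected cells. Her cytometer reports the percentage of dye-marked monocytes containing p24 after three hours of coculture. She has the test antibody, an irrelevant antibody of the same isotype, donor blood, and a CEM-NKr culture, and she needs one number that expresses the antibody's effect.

Let B be the percentage positive with irrelevant antibody and T the percentage with test antibody, both gated against antibody-free wells. Specific uptake is T − B.

Whole-cell uptake requires meeting an infected target, binding it, and enclosing it, so T − B roughly follows the product of those probabilities. If enclosure approaches zero, stronger binding or heavier infection cannot compensate. That probably happens with CEM-NKr cells, which are larger than monocytes. She should therefore use smaller primary CD4+ T cells, where 10–40% infection suffices. Evidence across laboratories conflicts, so she should verify this by measuring T − B with each target.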